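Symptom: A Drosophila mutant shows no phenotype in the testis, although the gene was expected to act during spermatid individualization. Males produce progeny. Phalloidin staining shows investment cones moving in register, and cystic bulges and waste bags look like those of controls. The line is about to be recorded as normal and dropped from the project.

Likely explanation: The line is still unresolved. A testis can hold both successful and failed cysts, with the successful ones supplying sperm, and cones can migrate without doing their job. Complete failure in around half the cysts can go unnoticed. Evidence on how common this is remains thin, so check your own line directly.

Remedy:

1. Decide how large a difference from controls you will accept as normal.
2. Prepare testis cross-sections for transmission electron microscopy from several mutant and matched control males aged two to four days. This is the essential step, and further matings or actin stains cannot replace it.
3. Select mature cysts, which lie centrally and have differentiated mitochondrial derivatives with an electron-dense major derivative. Immature cysts share cytoplasm normally. Because darkening starts before individualization, measure how often your criteria admit unfinished cysts in controls.
4. Score membrane enclosure. Each of the 64 spermatids should have a separate membrane around one axoneme and its derivatives. Multiple axonemes in shared cytoplasm mark failure, often with swollen minor derivatives.
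5. Give cytoplasm removal its own score, since enclosed spermatids may keep large fingers of cytoplasm. Active effector caspase staining that lingers behind the bulge supports poor clearance, but is informative only if the mutant stains at all.
6. Count each cyst once and report defective fractions per male. With no failures in n cysts, the 95% upper bound is roughly 3/n, so 30 clean cysts still allow 10% failure. Clustering within males makes that optimistic.

Interpretation: Record the line as normal only if both scores fall within your margin. If either is abnormal, examine mitochondrial differentiation and axonemal tubulin polyglycylation, because earlier faults could make the failure secondary. If sections are unavailable, report fertility and apparently normal cone movement, and leave the gene's requirement open.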